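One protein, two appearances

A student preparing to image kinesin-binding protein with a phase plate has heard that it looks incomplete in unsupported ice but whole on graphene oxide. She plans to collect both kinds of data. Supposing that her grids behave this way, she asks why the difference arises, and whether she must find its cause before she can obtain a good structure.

Most unsupported particles do lack density for part of the protein, while about a fifth remain whole. The likely cause is partial unfolding at the air–water interface, but this is unproven, and graphene oxide could instead steady an already disordered region.

The remedy works either way. She should set aside the prevailing incomplete classes, sort the rest into more 2D classes and join the whole particles to those from graphene oxide, whose limited views they complement. Should angular gaps survive, she should test a 30–35° tilt despite its cost in signal.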